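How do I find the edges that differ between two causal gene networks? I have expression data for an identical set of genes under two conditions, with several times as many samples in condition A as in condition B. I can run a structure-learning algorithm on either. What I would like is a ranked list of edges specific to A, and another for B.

Most people would first trim A to B's size for everything. That suppresses spurious A-only edges, but usually loses enough real ones to worsen that ranking. Let the direction decide.

For A-specific edges, bootstrap both datasets at their original sizes and rank by the fraction of A graphs containing the edge minus B's fraction.

For B-specific edges, take B's bootstrap fraction minus the fraction from repeated B-sized subsets of A, drawn without replacement. B keeps its power, and AUROC is usually as good or better. If precision is your priority, simulate both schemes for this list.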